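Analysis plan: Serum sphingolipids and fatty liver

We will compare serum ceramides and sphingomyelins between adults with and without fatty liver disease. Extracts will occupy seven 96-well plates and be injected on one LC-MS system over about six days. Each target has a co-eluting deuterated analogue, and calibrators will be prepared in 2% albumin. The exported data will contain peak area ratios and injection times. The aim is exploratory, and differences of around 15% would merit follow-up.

Calibration will be local in time. Slopes can move during a six-day run despite matched internal standards, and a single curve would pass a 15% slope change into the results as an error as large as the effect we seek.

Each plate will therefore begin with a full calibration series, and one more will close the run. Participants will be randomised across positions, with six pooled quality controls (QCs) distributed through each plate.

For every series, we will regress area ratio R on concentration C with 1/C weighting, obtaining intercept a and slope b. Acceptance requires r² above 0.99 and six or more calibrators within 25% of nominal. Every sample and QC will be quantified as (R − a)/b using the accepted series closest to its injection time.

Before unblinding, we will chart slopes and QCs over time by lipid class and compare QC precision under single and local calibration. Reportable lipids must show no QC trend or steps and a coefficient of variation within 25%. Curves will be combined only where both slopes and QCs prove stable.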